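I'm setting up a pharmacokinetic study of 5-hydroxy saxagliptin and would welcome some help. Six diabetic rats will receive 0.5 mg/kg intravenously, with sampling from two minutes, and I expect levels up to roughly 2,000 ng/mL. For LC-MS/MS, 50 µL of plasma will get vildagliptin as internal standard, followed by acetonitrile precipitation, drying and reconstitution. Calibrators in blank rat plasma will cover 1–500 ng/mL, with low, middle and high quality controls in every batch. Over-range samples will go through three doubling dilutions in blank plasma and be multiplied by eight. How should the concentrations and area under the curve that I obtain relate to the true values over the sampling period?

If your area came out wrong despite passing quality controls, I would look first at the dilution, because the early samples undergo it and the controls do not. A consistent 5% error at each of three steps would compound to about 16%, affecting only the part of the area above 500 ng/mL. With calibrated pipettes and proper mixing, though, a few percent overall is more likely. Diluting in blank plasma preserves the calibrator matrix, and 2,000 ng/mL becomes 250 ng/mL, comfortably within range. Even a sample just over the limit gives about 63 ng/mL. The factor of eight is correct, provided you dilute before adding vildagliptin, as you would for any fresh 50 µL sample.

The other thing those controls could miss is a difference between diabetic and blank plasma, such as extra ion suppression from glucose or lipids. It would have to affect the analyte substantially more than the structurally similar internal standard. A modest mismatch is possible, but a large one is unlikely, and the highest samples will be seven-eighths blank plasma anyway.

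You should therefore obtain concentrations close to the true values, roughly within the usual 15% assay tolerance, and an area from two minutes to the last quantifiable sample that is at least as reliable, with no flattening of the peak. The scheme covers up to 4,000 ng/mL. Taking a 2,000 ng/mL control through the same three dilutions would document this, but I see no reason to change the design.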